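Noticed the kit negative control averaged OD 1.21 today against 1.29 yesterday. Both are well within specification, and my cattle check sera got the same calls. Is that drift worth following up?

No. A drop of about 6% is ordinary daily variation, easily produced by small differences in room temperature or incubation time. With the control in specification and your check sera giving the same calls, accept the run. Keep logging the control ODs, and look into it only if they fall steadily over several runs or the check sera start moving towards the cutoff.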